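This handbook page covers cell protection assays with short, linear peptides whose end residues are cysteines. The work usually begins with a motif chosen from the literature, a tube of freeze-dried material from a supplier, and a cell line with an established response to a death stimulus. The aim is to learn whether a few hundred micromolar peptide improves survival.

A rushed verdict of "no protection" may describe the wrong molecule.

1. Check the certificate's termini against the source methods, because capped peptides can protect where uncapped ones cause severe damage.
2. Treat H- and -OH material as probably toxic at high doses, since those symbols denote free ends.
3. Specify N-acetylation and C-amidation, including for controls, because suppliers otherwise omit them.
4. Test 10–600 μM peptide alone under assay conditions, because the harm is sparsely documented. Attempt rescue only at doses retaining about 90% of untreated viability or more.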